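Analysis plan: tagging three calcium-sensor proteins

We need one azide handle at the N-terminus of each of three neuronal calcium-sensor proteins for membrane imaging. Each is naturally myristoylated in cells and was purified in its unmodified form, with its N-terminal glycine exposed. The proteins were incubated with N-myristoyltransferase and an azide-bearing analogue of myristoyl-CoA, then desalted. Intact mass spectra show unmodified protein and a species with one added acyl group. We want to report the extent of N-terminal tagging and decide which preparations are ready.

We will assign the single addition to the N-terminus. That reading would be unsafe with a small reagent acting alone, such as a 2-pyridinecarboxaldehyde, whose attachment sites and stability vary by protein and require screening. Here, an enzyme transfers the group to the N-terminal glycine of its natural substrates and forms a stable amide, so no reagent screen is planned. Yield will be the tagged intensity divided by the sum of tagged and untagged intensities, reported as approximate because acylation can affect ionization. Preparations meeting the imaging requirement will proceed, and the rest will be incubated again.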